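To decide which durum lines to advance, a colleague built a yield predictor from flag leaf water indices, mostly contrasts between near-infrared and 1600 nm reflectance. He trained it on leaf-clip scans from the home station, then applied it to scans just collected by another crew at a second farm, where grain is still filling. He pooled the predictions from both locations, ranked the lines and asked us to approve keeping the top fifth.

The ranking should wait until we know which leaf face each crew measured. Higher near-infrared and lower 1600 nm reflectance make the lower face score wetter on these predictors. That is unlikely to mean wetter tissue, since the deep water bands near 1400 and 1900 nm are darker on top. A difference in clipping habit could thus become a predicted yield advantage.

He should collect paired upper and lower scans under each watering regime, then test every predictor for face, regime and their interaction, with leaf as a random effect. A single offset is unsafe because the near-infrared gap may fade under drought.

Affected indices should be used only where training and prediction share a face. If the faces cannot be established, he should derive equivalent water thickness by PROSPECT inversion, verify it on the pairs and some weighed leaves, and retrain with it.

For future yield work, lower-face spectra may predict better than upper-face spectra, and canopy spectra better still. Support for that ordering is narrow, so he should compare them on held-out plots.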